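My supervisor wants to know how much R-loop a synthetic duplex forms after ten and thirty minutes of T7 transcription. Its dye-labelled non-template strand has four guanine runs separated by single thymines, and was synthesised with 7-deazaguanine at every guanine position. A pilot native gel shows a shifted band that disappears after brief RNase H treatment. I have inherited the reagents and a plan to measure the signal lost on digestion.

Four guanine runs with single-base spacers make me pause. In ordinary DNA, that displaced strand could fold into a very stable G-quadruplex, and the R-loop might partly survive mild RNase H. Lost signal would then understate the yield. Not every lab sees such resistance, so it is something to test with timed digests when a strand can fold.

This strand, however, contains 7-deazaguanine throughout. It lacks the ring nitrogen needed to hydrogen-bond guanines into quartets, so it cannot build a quadruplex alone or together with the RNA. The cause of the undercount is absent, which fits the clean digestion in the pilot. I will follow the plan.

1. I will transcribe for ten or thirty minutes, preparing two matched 20 µL reactions per time and keeping some DNA untranscribed.
2. I will stop transcription with about 1 µM competitor promoter DNA, so that new hybrids do not replace digested ones.
3. One tube of each pair gets 2.5 U RNase H, and the other gets buffer. Both sit for 5 minutes at 25 °C.
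4. I will quench with about 10 mM EDTA and 0.08% SDS, without heating. The SDS releases polymerase that could otherwise shift DNA up the gel.
5. The samples go on a 10% native polyacrylamide gel at 4 °C for roughly an hour, beside the untranscribed DNA.
6. I will excite the dye directly, correct for background, and express each shifted band as a fraction of its own lane's DNA signal.
7. For each time, I will subtract the digested fraction from the buffer-only fraction and multiply by 100.

As with any digest, I will look at the treated lanes to confirm that the enzyme worked. Then I can give my supervisor the two RNase H-sensitive percentages as the R-loop yields.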